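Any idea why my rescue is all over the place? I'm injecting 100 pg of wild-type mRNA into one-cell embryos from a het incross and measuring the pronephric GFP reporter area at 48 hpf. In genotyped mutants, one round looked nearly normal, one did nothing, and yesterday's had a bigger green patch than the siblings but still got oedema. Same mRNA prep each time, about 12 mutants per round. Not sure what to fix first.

Fix the readout first, because GFP area can't distinguish rescue from disease. A dilated or cystic pronephros also gives a bigger patch, so yesterday's embryos may simply have been unrescued. Check the existing images for dilation, then score cysts, tubule width and oedema blind, before genotyping.

For the variation between rounds, my best bet is the delivered dose. Calibrate every needle to 1 nl in oil on a micrometer (a drop about 124 µm across), and recheck after injecting. Co-inject about 50 pg of mCherry mRNA and keep only evenly red embryos, sorting before phenotypes appear.

Next is mRNA degradation, especially if the good round came first and you've been thawing the same tube. Run some on a denaturing gel. If it's smeared, make fresh capped, polyadenylated RNA and store single-use aliquots at −80°C.

Timing could also make the rescue marginal, since injected mRNA is largely gone after a day or two. Early rescue followed by oedema would fit that. Finally, the big patch could be overexpression, particularly if your gene specifies kidney fate. In that case, injected wild-type siblings should show it too.

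To separate these in one experiment, split a clutch into tracer only and tracer plus 50, 100 or 200 pg. Inject about 80 per group to get 15 or so surviving mutants, and score the same embryos at roughly 28, 48 and 72 hpf. Rescue that tracks red brightness points to delivery, rescue that fades points to timing, and abnormal siblings mean too much RNA. Repeat the best dose on three clutches, each with its own mutant controls, as severity can vary between pairs.

If intact, well-delivered RNA only rescues early, use that earlier endpoint or move to a Tol2 transgene, with a pronephric promoter such as cdh17 for a tubule gene. Bear in mind that oedema can also be cardiac, so check circulation before counting it as failed kidney rescue.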